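A whale researcher naturally assumes that the best identification photograph is taken square to the animal. That holds for fins, but healed shark bites are hollows, and may be more legible obliquely, probably because they cast shadows. Accepting only square views can sacrifice real matches.

A genome analyst similarly expects a true deletion in a single cell to leave no normal reads on its chromosome. Faulty alignment supplies a few anyway, and zero tolerance erases many true findings. Each has mistaken a usual feature for a necessary one.

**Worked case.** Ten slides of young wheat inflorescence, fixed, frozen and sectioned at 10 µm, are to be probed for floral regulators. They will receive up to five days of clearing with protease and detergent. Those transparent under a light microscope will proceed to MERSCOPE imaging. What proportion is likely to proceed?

Again an absolute requirement precedes the measurement, so its errors will pile up in any class unable to satisfy it. The visible section stands where the oblique photograph and the imperfectly supported deletion stood. The likely answer is zero, which badly understates the usable fraction. Wheat remains visible, probably because of undigested walls, while still giving good transcript data.

Readiness should therefore rest on fluorescence. Compare background before and after an initial 3–8 hour photobleach. After hybridization and embedding, digest for one day at 47 °C, then hold one to four days at 37 °C without protease. Recheck background on the run day, and load when it has declined and DAPI picks out the nuclei.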